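Picture a salty pellet of soil minerals at the bottom of a centrifuge tube, fresh from a density separation. You rinse it until the salt is gone. Organic carbon goes down the drain too, probably because the changing salinity and pH loosen and dissolve it, and your carbon figure comes out low.

Now picture seawater running through a sterilising filter. You study what the membrane catches, but plenty of very small cells run straight through, and your survey shortchanges them. The chemistry is unrelated, yet both times the liquid called waste contains part of the answer. Try this one.

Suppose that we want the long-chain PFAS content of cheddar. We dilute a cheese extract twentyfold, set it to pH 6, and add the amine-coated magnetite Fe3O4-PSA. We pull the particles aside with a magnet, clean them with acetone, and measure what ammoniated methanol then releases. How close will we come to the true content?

Which liquid have we called waste? The acetone is our soil rinse, meant to remove a nuisance but perhaps removing the target. My prediction is that we fall well short, and underestimate what cheese eaters consume.

You couldn't deduce that from the word "amine", since weak anion-exchange cartridges hold PFAS through organic washes. You have to know that these particles, loaded from milk extracts, let go after 30 seconds in acetone alone. The ammonia step probably just sweeps up.

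For cheese, we must confirm it. Spike a control, include blanks, and assay every fraction, with labelled standards added after elution. If the acetone has the PFAS, freeze and filter out the fat beforehand, elute with 2 mL of acetone, and send that off in packaging free of fluoropolymers.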